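Pinning down one floppy helix can shift a protein's unfolding curve while barely strengthening its core. A model permitting only folded and unfolded states then exaggerates the overall gain, probably because it reads several overlapping transitions as one.

Similarly, DNA differences within a species may show two peaks, suggesting two range expansions. A model permitting one dates the dominant peak, and can still pass its fit test. In both, an imposed simplification corrupts the estimate without spoiling the fit.

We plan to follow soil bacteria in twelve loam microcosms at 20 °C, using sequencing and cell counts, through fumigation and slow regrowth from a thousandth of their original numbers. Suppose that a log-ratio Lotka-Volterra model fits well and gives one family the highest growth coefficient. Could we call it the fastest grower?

This model also simplifies, leaving its free terms to cover the difference.

| Case | Imposed | At risk |
|---|---|---|
| Protein | Two states | Stability gain |
| Population | One expansion | Date |
| Soil | Constant load | Growth ranking |

The last entry is a suspicion borrowed from mouse gut. There, large load swings can scramble growth rates, probably because they are intercepts, while mostly sparing the interactions that load multiplies, and sparing perturbation effects best.

Withhold the claim until you have calculated the variance of counts divided by their mean. Near or above 1, fit absolute abundances too, using ridge for both. Subtract the reference taxon's coefficients, and keep the claim, provisionally, only if that family still leads.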